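Measurements that pass through the same weak step can be wrong in unison. Two stains for DNA breaks, 53BP1 and γH2AX, both report one signalling pathway. In certain repair mutants their spots clear together, possibly because signalling falters, while the breaks remain.

Similarly, optical estimates of muscle oxygen taken at two sensor spacings both include the fat under the skin. Fat changes less during exercise, so the estimates can agree while both probably understate the drop. Neither pair contains an independent check.

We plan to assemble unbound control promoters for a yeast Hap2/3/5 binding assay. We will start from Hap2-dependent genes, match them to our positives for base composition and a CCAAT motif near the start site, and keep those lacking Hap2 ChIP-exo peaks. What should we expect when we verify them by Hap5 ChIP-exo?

The verification reuses crosslinking and antibody capture, just as the stains reuse a pathway and the sensors a layer of tissue. Expect it to be mostly negative, even at bound promoters. Roughly a third of this complex's occupied sites escape ChIP, often near start sites, and choosing dependent genes with proximal motifs favours exactly those. A new assay that correctly detected them would appear to give false positives.

1. Reclassify these genes as candidate direct targets, even after two negatives.
2. Search other high-quality ChIP datasets for the missing peaks.
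3. Test the remainder by UV footprinting, comparing damage in cells and naked DNA and checking that differences vanish in a hap2 deletion.
4. Draw the negative controls instead from motifs at least 100 bp inside coding regions.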